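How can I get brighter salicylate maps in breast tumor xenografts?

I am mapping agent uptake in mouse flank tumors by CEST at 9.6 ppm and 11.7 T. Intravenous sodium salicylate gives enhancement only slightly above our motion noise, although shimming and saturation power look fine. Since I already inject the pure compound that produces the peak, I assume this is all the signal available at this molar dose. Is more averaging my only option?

Your contrast comes from salicylate that reaches the tumor, whichever compound you injected. Esterases convert aspirin within minutes, so this initially silent precursor could supply more. In mouse kidneys it can roughly triple contrast, although evidence is sparse and an advantage in tumors is unproven. Test it directly. After confirming tolerability, inject 100 µL of fresh 300 mM aspirin DL-lysine intravenously, giving other mice equimolar sodium salicylate. Compare baseline-subtracted enhancement over 60–70 minutes. Expect several percent with aspirin, and don't read it as tumor cyclooxygenase activity, since conversion probably happens mostly elsewhere.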